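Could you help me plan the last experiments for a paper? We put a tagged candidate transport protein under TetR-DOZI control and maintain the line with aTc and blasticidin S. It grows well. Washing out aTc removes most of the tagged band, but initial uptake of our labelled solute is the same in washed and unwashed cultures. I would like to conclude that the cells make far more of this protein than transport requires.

First, measure uptake per cell in the unmodified parent and compare each of your cultures with it. Their agreement could mean that both are defective. A tag can hinder function, aTc may restore only part of normal translation, and selection can alter transport. Dividing one arm by the other erases whatever they share, so your data cannot yet show that normal protein levels are unnecessary. Good growth does not help, because rich medium can conceal a large uptake defect.

1. Prepare for that comparison with about four weeks off blasticidin S, keeping aTc present. Then assay both lines side by side, with and without aTc, at the same stage.

2. Divide the engineered line's initial rate on aTc by the parent's rate on aTc. This is the baseline ratio, B.

3. Divide the engineered line's rate off aTc by its rate on aTc to get the withdrawal ratio, W. If the parent is unaffected by aTc, B × W gives the fraction of normal transport remaining. Publish all three with confidence intervals.

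4. Blot both lines with an antibody to the native protein. Your tag blot cannot tell you whether abundance was normal before washout.

5. Let B decide the wording. If it is low and W stays near one, describe an impaired line with no detectable further loss on depletion. If both are near one, surplus protein is possible, but so are redundancy and no role in uptake.

6. Follow up a low B with separately derived clones, a line carrying only the tag, and a range of aTc doses. Failure to recover uptake is inconclusive, especially if toxicity limits the range.

7. Test a persistently flat result by knockout, using an inducible one if needed. Measure paralogue transcripts for signs of compensation. Should you have an allele-specific inhibitor, sensitivity that survives washout points to residual protein still working.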